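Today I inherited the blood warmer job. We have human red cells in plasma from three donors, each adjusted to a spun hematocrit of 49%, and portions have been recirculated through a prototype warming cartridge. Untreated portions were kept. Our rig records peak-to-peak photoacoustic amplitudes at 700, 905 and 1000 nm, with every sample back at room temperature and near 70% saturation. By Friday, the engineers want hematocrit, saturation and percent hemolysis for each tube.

What could the rig actually see? A burst cell spills its hemoglobin into the plasma, so I am tempted to predict a flat signal. But concentrated blood does not behave that way in the near infrared. If a fifth of the cells burst, I should expect to lose about a fifth of the apparent hemoglobin. Reduced scattering may explain it, though the cause is unsettled. Calling that number true total hemoglobin would make me report a loss of protein that never happened.

Above all, then, I need each donor's untreated reading. Otherwise I cannot tell a damaged sample from one that began with fewer cells.

I also need standards. I will completely lyse some untreated blood, clarify it, and mix it back with the same donor's intact suspension to represent 0, 5, 10, 20 and 30% lysis.

Keeping the holder fixed, I will divide every amplitude by fluence and gain. My wavelength pairs must straddle 800 nm, so I will use 700 with 905 for lysis and 700 with 1000 for saturation. For each pair, I solve the two equations P = εHb·a + εHbO2·b with tabulated extinction coefficients. Then T = a + b, and saturation is b/T, in which the shared signal loss mostly cancels.

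Calling the untreated total T0, I get intact hematocrit from 49% × T/T0 and lysed fraction from 1 − T/T0. That fraction tends to overshoot as damage increases, so I will plot it against known lysis in my standards and read corrected values from the fit.

How will I know it worked? The evidence behind this is narrow, so I want my own checks. Spun hematocrit should match within about a tenth while lysis stays below roughly 15%. A chemical assay should show conserved hemoglobin, ruling out losses during clarification. I will measure saturation independently because the rig may read 10–20 points low. Finally, replicates will set my detection limit. I expect to see 20% lysis but could easily miss 5%, and the engineers need to know that.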